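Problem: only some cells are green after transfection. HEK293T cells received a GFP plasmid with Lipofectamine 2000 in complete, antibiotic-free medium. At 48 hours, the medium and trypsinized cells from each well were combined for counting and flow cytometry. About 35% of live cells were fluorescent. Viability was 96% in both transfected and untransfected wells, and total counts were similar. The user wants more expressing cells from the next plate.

Viability and cell number match the untransfected control, even with the floating cells included. This transfection is causing no appreciable cell loss, so proceed with ordinary optimization of delivery.

In sensitive lines, lipofection can set off caspase-dependent apoptosis, which shows up as fewer cells and poor viability in a pooled harvest. Those cultures can benefit from the caspase inhibitor Q-VD-OPh, added shortly before the complexes and left in. Here there is no excess death to prevent, so leave it out.

1. Check the plasmid's concentration and integrity, and use a low-endotoxin preparation.
2. Seed healthy, low-passage cells to reach roughly 70 to 90% confluence at transfection.
3. Form the complexes in serum-free medium, following the manufacturer's timing.
4. Hold the DNA amount constant and try 2, 3 and 4 µL of reagent per µg, in triplicate.
5. Choose the condition that gives the most live, fluorescent cells per well.

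Continue to harvest the medium along with the monolayer, since higher lipid doses could introduce toxicity.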